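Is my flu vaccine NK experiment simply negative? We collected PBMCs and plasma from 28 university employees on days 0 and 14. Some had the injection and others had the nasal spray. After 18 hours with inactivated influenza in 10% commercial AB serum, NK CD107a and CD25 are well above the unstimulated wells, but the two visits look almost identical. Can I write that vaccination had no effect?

Not yet. Commercial adult serum supplies anti-influenza IgG that drives both markers even on day 0, so similar visits are expected. CD25 won't reveal T cell help either, since it relies on IgG and type I interferon, with no detectable need for IL-2.

The most useful change is to stain for IFN-γ. Pass part of your serum lot over protein G, sterile-filter it and confirm roughly 95–98% depletion by influenza ELISA. Culture both visits in 10% intact or depleted serum, with and without antigen, adding monensin and brefeldin A for the final three hours. Subtract the unstimulated value, then take day 14 minus day 0 within each medium. Split donors by cytomegalovirus status, because carriers show little boost. Don't count on depletion to uncover a CD107a or CD25 effect.

Next, put each person's day 0 and day 14 plasma on their day 0 cells for six hours with split antigen, and compare CD107a. Analyze the vaccines separately, as injection can raise it while the spray is not expected to.

Findings vary between labs, and decreases are possible, so check the direction yourself. Also verify that IFN-γ survives depletion and falls with anti-IL-2 against an isotype control.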